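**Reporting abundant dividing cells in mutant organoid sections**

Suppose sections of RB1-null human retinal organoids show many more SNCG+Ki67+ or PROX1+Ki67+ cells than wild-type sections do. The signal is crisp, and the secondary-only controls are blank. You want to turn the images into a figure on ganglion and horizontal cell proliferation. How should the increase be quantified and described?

The standard practice is to call each double-labeled cell a dividing neuron, but here that also captures proliferating cone precursors, which express SNCG and PROX1. Clean antibody controls cannot catch real expression in another cell type. By single-cell sequencing, the ganglion and horizontal fractions actually decline.

**Avoid shortcuts.** GAP43 and ELAVL3 are doubtful confirmations because the precursors can transcribe them too. Neither location nor a cone stain on the neighboring section identifies a given cell.

**Restain.** Combine a cone marker with the lineage marker, Ki67 and a nuclear dye on one section. RXRγ is a starting point, though not a validated correction. It should mark tumor-like cells while sparing wild-type ganglion and horizontal cells. Failing that, try CRX or OTX2.

**Recount.** Inspect each lineage-positive cell through a z-stack, logging cone-positive cells separately. Among the rest, flag cycling VSX2+ cells as likely progenitors with an extra panel.

**Redraw the figure.** Show the fraction of lineage-positive cells carrying the cone marker, Ki67 by class, and counts per organoid. Reserve the label "candidate neurons" for cone-negative cells not flagged as progenitors.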